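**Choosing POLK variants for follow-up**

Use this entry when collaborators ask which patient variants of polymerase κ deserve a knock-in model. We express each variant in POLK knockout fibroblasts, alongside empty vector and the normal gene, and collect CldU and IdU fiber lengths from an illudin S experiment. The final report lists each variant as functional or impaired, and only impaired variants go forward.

1. Give CldU for 30 minutes before the one-hour treatment, to record undamaged synthesis.
2. Wash out the drug and **wait about three hours before the 30-minute IdU pulse**. Slowing develops late, so immediate labeling can misclassify impaired variants as functional.
3. Score median IdU length over median CldU length without requiring contact. The delay matters more than connected tracks.
4. Classify variants only if empty vector clearly separates from the normal gene and vehicle ratios remain near one. The interval is provisional, so first check zero, one and three hours.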